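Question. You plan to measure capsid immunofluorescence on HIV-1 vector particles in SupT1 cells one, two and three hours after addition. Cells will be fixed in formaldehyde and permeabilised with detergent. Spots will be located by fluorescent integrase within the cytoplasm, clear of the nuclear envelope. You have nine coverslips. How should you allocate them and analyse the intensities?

Model answer. Inferring amount from antibody binding fails if something covers the target, because hidden protein reads as missing. Inside nuclei, host CPSF6 coats capsids and mimics uncoating. In SupT1 cells, revealing those capsids takes both the competitor PF74 and methanol, although either suffices in HeLa-derived cells.

That error requires the nuclear coat, however, and every spot measured here is cytoplasmic. Such particles need no unmasking, so the ordinary stain is appropriate.

Run three independent experiments, each with one coverslip per time point. Segment in three dimensions on integrase, divide each spot's capsid intensity by the mean for glass-bound particles, and compare times using experiments as the replicates.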